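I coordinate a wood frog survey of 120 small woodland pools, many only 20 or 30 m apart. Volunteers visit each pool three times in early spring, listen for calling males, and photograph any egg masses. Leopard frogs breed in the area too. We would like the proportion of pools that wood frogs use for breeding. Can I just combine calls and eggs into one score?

With pools that close, a chorus can be assigned to the wrong one, so a combined score would probably overstate breeding. Treat calls as uncertain, and grade eggs individually: diagnostic photographs confirm breeding, while poor views could show leopard frog spawn.

Keep separate binary records for calls, uncertain eggs, and confirmed eggs. Fit each as Bernoulli(z·p_s + (1−z)·f_s), where z indicates breeding and p_s and f_s are that record's true and false detection probabilities. Only confirmed eggs get f = 0, which lets the model disentangle the other rates, provided confirmations are correct and not too rare.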